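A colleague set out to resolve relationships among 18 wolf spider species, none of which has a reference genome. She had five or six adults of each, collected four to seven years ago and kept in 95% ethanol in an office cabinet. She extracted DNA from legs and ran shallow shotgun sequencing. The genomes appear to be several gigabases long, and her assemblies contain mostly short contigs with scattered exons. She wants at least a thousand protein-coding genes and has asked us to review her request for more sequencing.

Before buying more DNA reads, she should sequence RNA from the spiders in that cabinet. Shotgun reads from large genomes are mostly noncoding, and introns scatter each gene across contigs. Transcripts avoid both problems, and years in 95% ethanol at room temperature can leave enough RNA to assemble them, probably because dehydration slows its breakdown. A few thousand shared single-copy genes and BUSCO recovery approaching 90% are reasonable planning targets.

I recommend a pilot on a few animals, including a seven-year-old sample.

1. Set aside a voucher for each species, because extraction consumes the animal. Blot another whole spider on filter paper and powder it in a tube over liquid nitrogen.
2. Extract total RNA in 900 µl of TRIzol with 8 µl of glycogen as carrier, scaling up for big adults.
3. Choose the best extracts from their full Bioanalyzer Pico traces. A natural break in many arthropods' 28S rRNA makes integrity scores misleading.
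4. Make and amplify cDNA with a low-input protocol, then build Nextera XT libraries.
5. Retain 500–700 bp fragments by two-sided bead cleanup and sequence 250 bp paired ends.
6. Assemble with Trinity or rnaSPAdes, run CD-HIT at 90% identity, and predict coding regions from the longest transcripts.
7. Search curated arachnid OrthoDB groups with HaMStR at an E-value below 1e-20, and compare the assignments with de novo OMA groups. Keep alignments of at least 200 amino acids with at most 50% missing data.

She should count complete and fragmented BUSCOs separately, since the target may include partial genes. She should also check for 3′ bias, remove prey and microbial transcripts, and subsample reads to judge depth. How often extractions fail is unknown, so her spare adults matter. I would fund further DNA work or collecting only for species that fail repeatedly.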